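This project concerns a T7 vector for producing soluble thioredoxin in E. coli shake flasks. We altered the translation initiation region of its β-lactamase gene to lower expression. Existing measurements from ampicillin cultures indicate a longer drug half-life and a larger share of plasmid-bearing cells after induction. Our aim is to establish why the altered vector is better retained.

The primary analysis will require additional induced cultures of both vectors, grown in parallel with and without ampicillin, because slower drug decay alone cannot show that selection improved retention. At matched times during induction, we will calculate the gain as the altered vector's carrier fraction minus the parent's. If the gain diminishes without ampicillin, we will infer a contribution from selection. If the gains agree, with reasonably narrow uncertainty, we will report a selection-independent effect. Reduced marker burden will then be named as the probable cause, although this design cannot prove it.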